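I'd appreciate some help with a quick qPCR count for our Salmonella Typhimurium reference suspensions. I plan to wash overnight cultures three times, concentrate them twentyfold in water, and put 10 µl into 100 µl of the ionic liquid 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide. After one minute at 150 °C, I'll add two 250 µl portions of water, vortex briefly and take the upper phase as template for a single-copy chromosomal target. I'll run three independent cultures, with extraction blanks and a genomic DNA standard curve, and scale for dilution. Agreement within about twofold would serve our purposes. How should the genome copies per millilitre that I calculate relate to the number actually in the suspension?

The qPCR responds to amplifiable target sequences reaching the aqueous phase, so the count depends on lysis, partitioning and amplification. Salmonella has a thin Gram-negative wall, and a small droplet in ionic liquid at 150 °C should be disrupted efficiently. One minute should cause little damage within a short amplicon.

DNA could remain in the lower, ionic liquid phase. However, a twofold loss would require it to be about five times more concentrated there than in the fivefold larger water volume. DNA is a strongly hydrated polyanion, and this hydrophobic salt offers it poor solvation, so water should be strongly favoured.

A little ionic liquid also dissolves in the water and could inhibit amplification. Assuming roughly a few billion cells per millilitre overnight, the extract will hold around a million copies per microlitre, allowing a hundredfold dilution that makes carryover negligible.

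Free DNA could supply signal without extraction, but three washes should leave little. Unlysed cells could also release template during PCR, although those copies still belong in the count. With no Salmonella DNA present, reactions should resemble the blanks.

The calculated genome copies should therefore match the number actually present within about twofold, probably slightly low through handling losses. With about 500 µl of aqueous phase, multiply copies per microlitre of undiluted extract by 50,000 for copies per millilitre of concentrate, or by 2,500 for the original culture. This can exceed the colony count, because dead cells contribute and some cells carry more than one chromosome.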